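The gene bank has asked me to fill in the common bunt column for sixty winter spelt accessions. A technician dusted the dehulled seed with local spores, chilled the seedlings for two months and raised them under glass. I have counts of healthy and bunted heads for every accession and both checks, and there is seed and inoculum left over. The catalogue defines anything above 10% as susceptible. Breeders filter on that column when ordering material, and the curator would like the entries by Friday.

A quick pass through these counts could label useful spelt as susceptible, and nobody would order it again. The 10% limit belongs to field scoring. In bread wheat, long constant chilling followed by indoor growth can push field-resistant lines past it, probably because cold weakens some resistances. My checks could look normal regardless, and I cannot subtract a fixed amount because genes respond differently.

On Friday I will therefore supply a provisional ranking, with indoor failures entered as "unconfirmed". For final entries, I will sow inoculated seed outside in autumn, in soil at 5–10 °C, with at least two randomized blocks and about 140 plants per plot, for two seasons. Incidence is 100 × bunted heads / total heads. Only repeated field values above 10% earn "susceptible", and I will distrust passes if the susceptible check falls below 50%.

The wheat evidence is limited and may not carry over to spelt. Using the leftover spores lets me compare verdicts accession by accession. Those that fail only under glass stay listed as resistant, possibly environment-sensitive.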